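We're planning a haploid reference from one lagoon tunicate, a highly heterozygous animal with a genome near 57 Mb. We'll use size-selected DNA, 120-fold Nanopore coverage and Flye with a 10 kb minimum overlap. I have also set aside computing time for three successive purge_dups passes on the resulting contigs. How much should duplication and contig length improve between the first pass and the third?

All three passes work on the output of one construction step. If contradictory evidence made that step stop short, repeated deletion can remove clutter, but can never supply the connections that weren't made.

The contradiction here comes from divergent alleles, which split the assembly graph. Duplication may fall further with each pass, but no contig will grow. Any rise in N50 will reflect what you removed, and you might accept a fragmented genome as the limit of your data.

If the first purge is inadequate, spend that computing time on reassembly. Use LAST and last-split to assign reads across the whole draft, including the redundant allelic contigs that purge_dups flagged. Discard reads assigned to those haplotigs and keep the others, including any that don't align. A new Flye run then meets fewer forks and can build through the old breaks.

Repeat until no haplotigs remain, resetting cutoffs for the reduced depth. Expect the early rounds to lengthen contigs, though the evidence is limited to a few tunicate assemblies and I can't predict your gain. Save each result and choose on contiguity and BUSCO duplication together, provided completeness holds. An intermediate round may beat the last.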